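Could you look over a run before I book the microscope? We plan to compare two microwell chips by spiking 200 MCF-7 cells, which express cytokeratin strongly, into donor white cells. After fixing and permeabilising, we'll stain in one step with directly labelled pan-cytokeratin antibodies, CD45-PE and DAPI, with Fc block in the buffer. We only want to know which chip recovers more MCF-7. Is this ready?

Most people would worry about white cells grabbing antibody through their Fc receptors, but your block covers that.

I paused instead at a single standard detection strength deciding what gets counted. Such a setting can leave weak responders at background, so that they seem absent. The yeast complex CORVET, for instance, can appear unable to link membranes when given only the amount of signalling lipid customary for its less demanding relative. In your field, pooled direct conjugates can miss nine in ten cytokeratin-poor tumour cells, which need unlabelled primaries and a bright secondary.

That failure requires scarce cytokeratin, however, and your only target has plenty. Direct staining is adequate for such cells, and amplification offers little.

So yes, run it as written. Stain both chips alike, count nucleated, cytokeratin-positive, CD45-negative cells, and divide by 200 to compare recoveries.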